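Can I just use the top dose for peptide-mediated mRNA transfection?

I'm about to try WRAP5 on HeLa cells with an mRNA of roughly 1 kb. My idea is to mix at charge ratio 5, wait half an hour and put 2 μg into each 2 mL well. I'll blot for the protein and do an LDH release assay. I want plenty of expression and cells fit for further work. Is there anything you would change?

I'd halve it. Used straight after mixing, 2 μg makes HeLa cells leak about a fifth of their LDH or more, which is at or over the line for toxicity. At 1 μg they stay under that line, and you may get as much protein or less. Mix to 5 μg/mL mRNA in 5% glucose and add 200 μL per well.

If that leaves you short of protein, mix to 10 μg/mL and keep the particles at 4 °C for a month. At 30 or 90 days, the 2 μg dose causes very little leakage and still expresses. Nobody has demonstrated that this outperforms using less, so test it before committing.

Save the original mRNA at −80 °C and peptide at 4 °C, and use them to run fresh 1 and 2 μg beside the aged material on a single plate and blot. Score LDH as 100 × (treated − untreated) ÷ (Triton-lysed − untreated). Forget aging if fresh 2 μg scores under 20%. Otherwise, go with aged particles if two batches score under 20% and express more than fresh 1 μg. If they don't, or you can't spare the month, stay with fresh 1 μg.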